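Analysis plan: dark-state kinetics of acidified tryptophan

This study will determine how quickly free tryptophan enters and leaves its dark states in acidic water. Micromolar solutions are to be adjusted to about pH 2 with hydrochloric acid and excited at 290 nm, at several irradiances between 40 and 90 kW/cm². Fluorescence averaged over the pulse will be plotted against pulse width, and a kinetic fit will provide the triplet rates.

A quick fit that treats every change as dark-state filling could misjudge both the size and the timing of triplet relaxation. With no buffer or only sub-millimolar amounts, these solutions lose fluorescence within 200–300 ns and then gain it over 0.5–10 µs, on the same timescale as the triplet. We will handle this in five steps.

1. The main samples will contain 40 mM HEPES, with the pH set after its addition. This concentration makes the gain negligible and also reduces the early fast decay.
2. At the working pH and 90 kW/cm², we will compare that solution with an unbuffered one and with one containing NaCl at equal ionic strength.
3. HEPES will be retained if it alone eliminates the gain. If NaCl does so too, either additive may be used, and proton exchange becomes a doubtful explanation. If all three curves agree and show no gain, buffer will be kept only if needed to hold pH.
4. Any sample that must remain low in buffer will be fitted with cation and zwitterion forms in both the ground and excited states. Their lifetimes will be fixed at 1 and 3 ns respectively, triplet rates will be fixed at independently measured values, and the early fast decay will be excluded.
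5. That fit will be accepted if it tracks the gain without systematic residuals. It will be used only near pH 2, since it does not describe unbuffered solutions over the whole pH range.

Why should longer pulses make tryptophan brighter? The likeliest answer is that excitation lowers its pKa, so the weakly emitting cation loses a proton and becomes the brighter zwitterion. Buffer would then act by speeding proton exchange. A shift toward brighter rotamers might play a part as well, but HEPES is effective in either case. Unless the controls direct otherwise, we will report triplet rates from the 40 mM HEPES samples.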